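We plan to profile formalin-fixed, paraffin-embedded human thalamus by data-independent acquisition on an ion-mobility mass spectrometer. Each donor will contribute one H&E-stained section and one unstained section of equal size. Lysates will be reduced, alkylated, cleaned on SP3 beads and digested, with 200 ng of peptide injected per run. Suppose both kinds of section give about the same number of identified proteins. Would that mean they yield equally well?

No. Counts reflect the peptide injected. That amount is fixed, so a poor digest simply contributes a larger share of its volume, and the counts look normal. Recovery must therefore be measured earlier:

Yield = peptide concentration × digest volume ÷ tissue amount.

By that measure, H&E-stained brain loses up to 80% when reduced and alkylated before SP3 clean-up. Reversing the order restores roughly the unstained yield. Bind and wash the proteins on the beads first, then reduce, alkylate and digest, and compare yields before equalizing the injections.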